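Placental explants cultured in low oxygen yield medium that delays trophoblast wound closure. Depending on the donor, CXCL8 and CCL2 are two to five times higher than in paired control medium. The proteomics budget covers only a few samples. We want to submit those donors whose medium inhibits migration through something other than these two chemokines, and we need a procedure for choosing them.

Most people would saturate both chemokines and submit whatever still inhibits. However, trophoblasts seem to require baseline amounts, so the antibodies could create the very delay you then pay to investigate.

1. Rank donors by 1 − control/treated for each chemokine. This untested estimate of the excess cannot specify a dose.
2. Titrate each antibody and the pair in the wound assay, using zero and doublings from 0.125 to 2 µg/mL. Adjust for each donor, since one shared dose may overshoot.
3. Dose both media, with matched isotypes and a serum control. Slowed control wells warn of excessive blockade.
4. Divide the closure gained over isotype in treated medium by the gap between the isotype groups. Values near one, with controls unharmed, make that donor a low priority.
5. If controls slow without any rescue, test lower and intermediate doses, because the window can be narrow. Submit only media that remain inhibitory throughout.
6. Add graded recombinant chemokines to control medium to check this explanation, which rests on limited evidence.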